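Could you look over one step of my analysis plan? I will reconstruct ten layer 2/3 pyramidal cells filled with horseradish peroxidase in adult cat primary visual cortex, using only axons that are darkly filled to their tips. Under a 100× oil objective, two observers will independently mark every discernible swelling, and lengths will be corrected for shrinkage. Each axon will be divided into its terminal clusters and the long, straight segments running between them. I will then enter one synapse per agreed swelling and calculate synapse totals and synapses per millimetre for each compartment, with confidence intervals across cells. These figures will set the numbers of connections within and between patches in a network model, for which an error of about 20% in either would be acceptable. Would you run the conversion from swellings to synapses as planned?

What your observers will mark is a local widening of a profile filled with reaction product. The vesicles and membrane specialisations that make it a synapse are below the resolution of the objective, so the conversion depends on how reliably shape predicts them in each compartment.

Using darkly filled axons limits losses from faint labelling, and your shrinkage correction protects the lengths. Two observers will remove many doubtful marks, although both will accept a distinct swelling whether or not it has a synapse. In the terminal clusters, that worries me little. Boutons on fine pyramidal collaterals usually make one synapse, and the occasional double or empty bouton will probably leave you within 20%.

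The straight segments are different because long horizontal trunks in adult cat cortex are often myelinated. Peroxidase fills the axon inside without showing the sheath clearly. Uneven calibre, a cluster of mitochondria or beading after injection and fixation can then look like a bouton at a place where myelin prevents any contact. Unmyelinated stretches can also make synapses with little widening, and there is no reason for the two errors to cancel.

Since real boutons are sparse on these segments, a few false ones matter. If, for illustration, you counted twenty swellings per millimetre and six had no synapse, you would overestimate the true fourteen by 43%. All ten cells could share that bias, leaving a narrow confidence interval around the wrong value. The whole-axon total might barely move, while your model placed too many connections in the territory between patches.

I cannot tell whether the actual error exceeds your tolerance, but it plausibly could, so I would not apply one conversion throughout. Keep one synapse per swelling as an approximation for the clusters. For the straight segments, examine sampled lengths from several cells by serial electron microscopy, including the shaft between swellings, and use the measured ratio of synapses to swellings in the model.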